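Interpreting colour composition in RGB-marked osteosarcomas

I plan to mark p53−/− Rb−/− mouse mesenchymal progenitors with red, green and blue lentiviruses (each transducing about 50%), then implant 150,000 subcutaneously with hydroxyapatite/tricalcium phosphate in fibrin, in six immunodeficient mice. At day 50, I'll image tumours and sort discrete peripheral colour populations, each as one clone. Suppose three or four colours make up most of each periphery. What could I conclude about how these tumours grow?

My first concern is that unrelated cells can share a colour. Three vectors at 50% give eight equally common combinations, including unmarked, each containing roughly 19,000 implanted cells. However, copy number and integration site spread each combination across many shades. Thousands of lineages growing evenly would reproduce that smear, whereas an expanded clone gives a tight cluster and a coherent patch. Chance matches therefore matter mainly among the few successful founders. They could hide an extra clone, especially in pure red, green or blue, but would hardly assemble many lineages into three or four discrete shades.

Could the materials create that pattern? Lentiviral insertion and fluorescent protein burden can alter fitness, but probably modestly beside p53 and Rb loss, and vector bias would favour the same colours across mice. Fibrin holds daughters together, while the ceramic binds cells and promotes bone formation, so a favourable position could give a founder its advantage. Neither creates inherited colours.

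Could processing create it? Mineral and fixative add background fluorescence, acid decalcification can destroy the signal, and digestion and filtering leave matrix-embedded cells behind. These can skew proportions, but are unlikely to produce matching patches in sections and clusters in the sorter.

I would conclude that peripheral growth is most likely dominated by a few locally expanded clones from a polyclonal implant. I would treat three or four as a minimum, using integration sites to confirm any sorted population whose single origin matters. The pattern alone wouldn't tell me whether those clones were intrinsically fitter or simply well placed, or whether the core is equally restricted.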